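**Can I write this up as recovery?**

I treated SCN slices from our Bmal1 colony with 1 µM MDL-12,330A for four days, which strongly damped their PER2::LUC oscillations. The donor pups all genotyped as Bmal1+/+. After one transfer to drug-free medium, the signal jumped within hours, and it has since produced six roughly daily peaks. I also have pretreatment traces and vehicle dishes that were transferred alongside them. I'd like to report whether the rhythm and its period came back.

**Best answer**

A hasty analysis would count that initial jump as a circadian peak and distort the period. Fresh medium can cause a transient by itself, so base your result on the six later peaks.

Those peaks do support recovery. A single transfer underestimates recovery when Bmal1-null slices have spent days in MDL-12,330A or H-89, because most stay arrhythmic until the medium is replaced again. Your donors were Bmal1+/+, and wild-type tissue normally restarts at once, just as yours did. You can analyze the data you already have.

Exclude the transient, subtract the drifting baseline, and mark the time of each remaining peak. Average the successive intervals for each slice, then subtract its pretreatment average. Do the same for the vehicle dishes, which show how much the period changes with handling and time in culture. Intervals within about an hour of 24 hours are typical.

Report how many slices resumed cycling after the transfer, and give the period change with its uncertainty for both groups. No further washout is needed.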